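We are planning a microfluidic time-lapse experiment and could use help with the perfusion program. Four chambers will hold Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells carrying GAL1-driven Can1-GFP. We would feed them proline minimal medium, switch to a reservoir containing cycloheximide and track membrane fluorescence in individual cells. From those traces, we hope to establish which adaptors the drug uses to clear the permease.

What goes into the reservoirs matters more than the switching schedule. Use ammonium from the preculture onward. With ammonium and no Can1 substrates, clearance after cycloheximide depends on Bul1/2, and Art1 is dispensable. With proline, such evidence as there is suggests that neither is needed, so even excellent traces could show clearance in all four chambers. You will still stimulate TORC1, since the drug raises Npr1 phosphorylation in ammonium-fed cells.

1. Base every feed on minimal medium at pH 6.1 with 10 mM ammonium sulfate. Keep it free of arginine, a trigger of mostly Art1-mediated uptake of the permease, and of lysine and histidine, which may unmask the Art1 site.
2. Preculture with 2–3% galactose at 29 °C, and hold the stage at that temperature. Use ordinary Can1, because the E184Q variant goes through Art1 even on ammonium.
3. Load the cells and perfuse medium containing 3% glucose for one hour.
4. Switch to the same feed plus 50 µg/mL cycloheximide, and record for three hours. Record every strain without the drug too, using identical illumination.
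5. Divide each cell's background-corrected membrane signal by its value at the switch. Follow the vacuolar signal as well, because bleaching, and growth in the untreated cells, can also dim the membrane.
6. In a separate run, perfuse 5 mM arginine as a positive control. Expect a much reduced, but still present, response in art1Δ.
7. Use matching flask cultures for blots. Sample at 30 minutes of cycloheximide for Can1 ubiquitin conjugates. Look also for slower-running Npr1, and for suppression of that shift when 200 ng/mL rapamycin follows cycloheximide by 15 minutes.

Fluorescence should shift to the vacuole in the wild-type and art1Δ chambers and stay peripheral in the other two. Present those traces as showing a Bul1/2 requirement during growth on ammonium without arginine, lysine or histidine.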